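Clostridium perfringens can look like a non-user of 2′-fucosyllactose (2′-FL) in one medium and consume it in another. In glucose-free Reinforced Clostridial Medium (RCM), pure cultures level off early with or without 2′-FL and use little of it. In yeast-Casitone (YC) medium, the same strains consume it and produce more organic acids than in RCM. Scoring growth against a no-sugar control in RCM alone therefore risks recording capable strains as negative. Which difference between the media is responsible is unknown.

A GH95 fucosidase gene does not by itself mean that a negative is false. Some Bifidobacterium breve strains have an intracellular GH95 but no fucosyllactose transporter to bring the sugar to it, so they do not grow alone on 2′-FL. Such negatives are expected and do not suggest masking by the medium.

1. Before recording a negative from RCM, grow the strain for 48 h in YC (YCFA medium without its fatty acids or usual sugars), with and without 1% (about 20 mM) 2′-FL. Include uninoculated medium and a known user.

2. Check the sugar as well as growth. One workable method is thin-layer chromatography of the 48 h supernatants beside 2′-FL, lactose and fucose standards. If 2′-FL falls and growth or organic acids exceed the no-sugar control, record use in YC. Otherwise, provided the known user consumed it, record "use not detected" with the conditions, noting any cleavage that merely leaves both lactose and fucose behind.

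3. A negative in YC is not necessarily final, but before trying further media for a GH95-positive strain, look for both a secretion signal peptide on the enzyme and a fucosyllactose transporter with its binding protein. Treat these as clues to capacity, since some C. perfringens and Bifidobacterium bifidum strains with a secreted-fucosidase gene still use 2′-FL poorly.

The difference between RCM and YC holds for C. perfringens on 2′-FL. It is unproven for other species and sugars, but allow for a medium effect there by trying a second medium and measuring substrate loss. If a GH95-positive strain stays negative on 2′-FL, try further media mainly when its gene is intact and the enzyme is either predicted to be secreted, as in C. perfringens, or accompanied by the transporter. If the enzyme is intracellular and the transporter is missing, accept the negative for pure culture.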